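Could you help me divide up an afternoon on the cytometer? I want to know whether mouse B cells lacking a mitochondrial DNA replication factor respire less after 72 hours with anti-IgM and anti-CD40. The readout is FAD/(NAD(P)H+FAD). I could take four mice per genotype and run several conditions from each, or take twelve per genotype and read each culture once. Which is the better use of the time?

Ask what a single reading can mean when the damage is days old. Replication sharpens an estimate, but interpreting it requires a known link between signal and function. Persistent damage can alter that link, as cells fail to mature normally or come to rely on other pathways.

With twelve mice you might obtain a convincingly higher ratio in the mutants. Since respiratory inhibitors promptly lower the ratio, you would be tempted to announce increased respiration. Yet activated B cells with this kind of defect can respire less and still score higher, their NAD(P)H having stayed near resting values while that of controls climbed. The reason remains conjectural, and other groups' results are mixed, so your design has to check for it.

Take the four mice. From each, run resting and activated cells, equilibrated for 45–60 minutes in media with and without glucose, and keep the temperature constant. Save both median intensities as well as the ratio. After each baseline, add about 10 µM oligomycin, titrated beforehand, and reread until NAD(P)H stops changing. A high mutant ratio with almost no response, beside a clear rise in controls, would indicate impaired respiration. Reserve enough cells to confirm it by oxygen consumption.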